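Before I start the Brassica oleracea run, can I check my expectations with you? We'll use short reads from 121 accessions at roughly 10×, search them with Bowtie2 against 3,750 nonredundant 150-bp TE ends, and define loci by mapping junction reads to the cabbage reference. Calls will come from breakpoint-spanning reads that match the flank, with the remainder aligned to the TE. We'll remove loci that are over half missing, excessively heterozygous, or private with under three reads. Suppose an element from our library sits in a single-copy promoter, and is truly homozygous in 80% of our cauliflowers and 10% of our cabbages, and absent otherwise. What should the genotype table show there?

I find it easiest to follow a DNA fragment from that promoter. In a carrier, it is sheared with unique promoter sequence on one side and the element's end on the other. Storage, library preparation and sequencing leave that junction intact. Its TE portion is recognised because the element is in your library, and its flank then places it on the cabbage reference, whether or not the reference has the insertion. In a noncarrier, the equivalent fragment runs straight through the empty site, which supplies the evidence for an absent call. I take your breakpoint scoring to count those reads, as it must to recognise heterozygotes.

Could the read be sent to another copy of the repeat? Its TE portion might match hundreds of places, but the flank determines its address, and here the flank is single-copy. Erasing a 70-point difference would require wrong calls in a large share of accessions. An occasional read with too short a flank will be unusable, but that falls far short.

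Could the junction simply go unsampled? At 10×, a homozygous site should give roughly five to eight usable reads per junction after allowing for overlap on both sides, and an insertion has two junctions. A few thinly covered accessions may be missing, but nowhere near half. The locus is also homozygous and widely shared, so neither the heterozygosity filter nor the private-insertion filter should remove it.

I expect the table to retain this locus and show homozygous presence in about 80% of called cauliflowers and about 10% of called cabbages. Nearly all the other calls should be homozygous absence, with a few missing entries and few or no heterozygotes. The strong enrichment in cauliflower should come through clearly.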